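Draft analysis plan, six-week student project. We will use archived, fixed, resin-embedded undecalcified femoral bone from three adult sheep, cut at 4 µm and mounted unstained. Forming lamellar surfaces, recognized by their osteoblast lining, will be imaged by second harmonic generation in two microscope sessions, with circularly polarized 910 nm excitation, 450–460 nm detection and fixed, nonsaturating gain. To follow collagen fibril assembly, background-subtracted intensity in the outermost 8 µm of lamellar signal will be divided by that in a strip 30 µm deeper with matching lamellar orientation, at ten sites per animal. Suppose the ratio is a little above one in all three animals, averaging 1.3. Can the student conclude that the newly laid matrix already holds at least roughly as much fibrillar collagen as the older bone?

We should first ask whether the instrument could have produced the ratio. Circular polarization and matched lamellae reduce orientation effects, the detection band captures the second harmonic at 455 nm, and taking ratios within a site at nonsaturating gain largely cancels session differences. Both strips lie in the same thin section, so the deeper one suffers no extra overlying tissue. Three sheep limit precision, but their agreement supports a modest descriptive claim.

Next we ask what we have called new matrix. Beneath osteoblasts lies an osteoid seam, typically around 10 µm thick, so our outer strip is probably unmineralized while the deeper one is mineralized bone. Would equal amounts of fibrils shine equally in both? Mineral changes the optical surroundings and could alter the signal. Second harmonic emission also depends on polar molecular order, which need not mean that the molecules have formed fibrils. Either effect could break the link between brightness and fibril content, and all three sheep would share the error.

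That is enough to reject the inference, but it gives neither the direction nor the size of the bias. For that we depend on a finding from limited experimental work, which we could not have predicted. In thin undecalcified sections, deep osteoid is brighter than adjacent bone despite holding far fewer fibrils. Its collagen molecules appear to be ordered already, while dimming by mineral remains only a suspected contributor.

So no, a ratio of 1.3 is entirely compatible with sparse fibrils. We should map mineral on the very same sections by backscattered electron imaging, registering on osteocyte lacunae, to see whether the bright band lies outside the mineralization front. The student can then report a brightness ratio between identified regions, leaving any claim about fibril content to transmission electron microscopy.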